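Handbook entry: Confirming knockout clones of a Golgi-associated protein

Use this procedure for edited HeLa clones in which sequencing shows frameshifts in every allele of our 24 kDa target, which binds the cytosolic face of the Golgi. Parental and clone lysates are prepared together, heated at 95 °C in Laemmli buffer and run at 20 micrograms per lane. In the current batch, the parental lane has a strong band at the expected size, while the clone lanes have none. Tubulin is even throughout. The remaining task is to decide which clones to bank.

A blank lane can reflect sample heating, because some membrane-associated proteins lose their signal when boiled, including small, soluble ones. Unheated and boiled aliquots should therefore be compared when setting up a new target, or when cells that ought to contain it give no band. Here the parental lysate went through the same boiling and gives a strong band. The protein is plainly detectable after heating, so read the blot in the ordinary way.

1. Keep the 95 °C treatment. A step shared by all lanes does not explain a loss confined to the edited clones.
2. Check the total protein stain around 24 kDa. Even tubulin does not exclude a local transfer fault lower on the membrane.
3. Take a longer exposure and inspect the whole lane. This can reveal residual protein or a shortened product that retains the epitope.
4. Record blank clones as having no detectable protein, since every antibody has a detection limit.
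5. Bank at least two independent clones whose sequence and blot agree, so that later phenotypes can be distinguished from clonal quirks.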